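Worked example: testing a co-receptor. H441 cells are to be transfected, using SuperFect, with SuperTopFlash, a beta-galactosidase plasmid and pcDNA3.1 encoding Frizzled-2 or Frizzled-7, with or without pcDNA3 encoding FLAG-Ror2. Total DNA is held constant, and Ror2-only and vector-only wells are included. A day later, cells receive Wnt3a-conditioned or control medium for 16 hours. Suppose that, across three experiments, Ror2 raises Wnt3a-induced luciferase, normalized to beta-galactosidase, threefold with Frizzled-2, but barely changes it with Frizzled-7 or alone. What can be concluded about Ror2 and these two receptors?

Let's trace what else could give us a threefold rise with just one receptor. SuperFect can stress cells, and conditioned medium brings serum and other secreted factors along with Wnt3a, but these exposures are shared by the Frizzled-2 and Frizzled-7 wells. The FLAG tag is also identical in both, and beta-galactosidase corrects for delivery. None has an obvious way to favour one receptor.

The plasmids do more than carry inserts, since their CMV promoters compete for expression machinery. Could Frizzled-7 wells simply make less Ror2? To explain our result, Frizzled-7 would have to suppress Ror2 enough to remove almost its entire effect, while Frizzled-2 did not. We have the same backbone, closely related receptors and constant total DNA, so modest differences are plausible, but such a selective collapse is unlikely. A FLAG blot would check it easily. Likewise, a normalization artefact would need beta-galactosidase to fall about threefold in just one combination, which would be obvious in the raw readings.

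We should also ask whether Frizzled-7 could look unresponsive because it is poorly expressed or already saturates the reporter. Nothing given points to either, and SuperTopFlash has a wide dynamic range. Comparing Frizzled-7 alone with vector helps us judge this, and neither possibility would undo the positive Frizzled-2 result.

We can conclude that Ror2 cooperates with Frizzled-2 to enhance Wnt3a-induced beta-catenin/TCF signalling in H441 cells, with no comparable cooperation with Frizzled-7 under these conditions. Its small effect alone shows that the enhancement depends on the added Frizzled-2. That supports a receptor-selective co-receptor role, although an overexpression reporter assay does not establish physical binding or a requirement for endogenous Ror2.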